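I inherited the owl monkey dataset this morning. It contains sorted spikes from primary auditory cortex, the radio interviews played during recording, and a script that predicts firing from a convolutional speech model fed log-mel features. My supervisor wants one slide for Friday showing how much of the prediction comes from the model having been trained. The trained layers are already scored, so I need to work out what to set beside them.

I need fresh copies with default initialization, several seeds, unchanged fixed preprocessing and no learned normalization statistics. Scrambling the trained weights could destroy sound information that fresh weights preserve, and I would be crediting that loss to learning. How much it would cost this architecture is uncertain unless I run both.

I will also fit the same regression, with identical lags, to the log-mel input. Early fresh layers should roughly match it. If they score far lower, I will look for saturated or silent units. Once that check passes, my slide gets trained minus fresh.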